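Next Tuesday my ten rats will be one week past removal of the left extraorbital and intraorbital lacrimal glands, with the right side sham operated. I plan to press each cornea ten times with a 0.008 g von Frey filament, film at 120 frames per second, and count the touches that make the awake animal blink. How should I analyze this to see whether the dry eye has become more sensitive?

Score blinks that begin while the filament presses separately from new ones just after it leaves. At one week, dry eyes may blink less than shams under pressure but often on release, so your count could reverse the answer. Mark each contact and departure frame. Your sensitivity score is 100 × touches with a pressure blink / valid touches. Also report the release-only percentage and the two added together. Evidence for this reversal is slim, so check whether your pressure and combined scores disagree, and leave the cause of release blinks open.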